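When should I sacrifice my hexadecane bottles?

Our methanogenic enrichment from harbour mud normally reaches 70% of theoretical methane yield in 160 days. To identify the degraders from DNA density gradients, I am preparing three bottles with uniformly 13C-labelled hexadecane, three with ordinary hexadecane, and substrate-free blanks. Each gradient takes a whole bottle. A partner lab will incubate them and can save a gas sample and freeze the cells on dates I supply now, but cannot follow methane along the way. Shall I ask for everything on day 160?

Best answer: Give them six dates, with the labelled bottles spread later and more widely. Methanogenic cultures can run many weeks behind on fully labelled hexadecane, even though ordinary carbon kinetic isotope effects are only a few percent. On day 160 you could collect little heavy DNA, from a community at an earlier stage than its control.

With T = 160 days, request the following.

- Harvest unlabelled bottles at 0.9T, T and 1.15T, or days 144, 160 and 184.
- Harvest labelled bottles at 1.05T, 1.4T and 1.7T, or days 168, 224 and 272. The first covers the chance that nothing slows down.

Reserve incubator space until day 320, and have blank gas saved on every date. Before extracting, calculate conversion as (moles of methane minus blank) / (12.25 × moles of hexadecane added). Pair bottles by conversion, whatever their ages, and look for taxa enriched in heavy fractions relative to their matched control. Beware of cross-feeding in bottles that have plateaued.

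You lose same-day replication but improve your odds of a usable pair. Evidence for the delay is limited and these multipliers are judgements, so substitute your own labelled timings once you have them.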